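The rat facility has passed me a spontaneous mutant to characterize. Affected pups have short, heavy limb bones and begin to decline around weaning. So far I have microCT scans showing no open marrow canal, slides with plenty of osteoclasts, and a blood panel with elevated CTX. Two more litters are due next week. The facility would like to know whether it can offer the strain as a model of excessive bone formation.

The blood panel can't tell me that resorption works. CTX can run at two or three times normal with nearly useless osteoclasts, probably because so much bone surface holds so many of them. I could divide by TRAcP 5b, but whatever disables the cells might also suppress TRAP secretion. I have to give them something to resorb.

1. I'll set a margin for the mutant/normal ratio from normal rats' variability before seeing mutant results.
2. With the canals filled, I'll use spleens from about six affected pups and six normal littermates, collected before the decline.
3. I'll plate one million splenocytes per well in 24-well plates with 25 ng/ml M-CSF and 50 ng/ml RANKL, feeding every other day. Those are mouse conditions, so I'll try them on normal rat cells first.
4. Mineral-coated wells get seven days. They only show mineral dissolution, so I'll also run bone slices for longer and assay the medium for CTX to cover collagen digestion.
5. I'll count multinucleated TRAP-positive cells in parallel wells, strip the assay wells with 10% bleach, and measure resorbed area.
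6. I'll divide resorption by cell count for each pup, then calculate the mutant/normal ratio and its confidence interval.

If osteoclasts form and the whole interval is under my margin, this is a resorption mutant, whatever the blood says. Rudimentary ruffled borders or weak acridine orange signal would back that up. An interval crossing the margin means more pups, while few osteoclasts would point to differentiation.

An interval above the margin on bone means the cells work in a dish, though something in the rat could still hinder them. I'd endorse a formation model only with positive evidence, such as a higher formation rate by calcein labeling.

Finally, if I find thick osteoid or cupped metaphyses, I'll check calcium, parathyroid hormone and gastric pH for superimposed rickets.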